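A rule built on one class tends to make another look too much like it. Rates learned from DNA strand exchange, for instance, predict reactions at least roughly ten times too fast when DNA is displaced from a synthetic analogue, peptide nucleic acid. Its stronger pairing is probably part of the reason.

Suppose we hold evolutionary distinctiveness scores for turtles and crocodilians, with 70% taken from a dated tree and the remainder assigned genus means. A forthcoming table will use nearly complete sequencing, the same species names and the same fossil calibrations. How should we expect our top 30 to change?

The older table extends values from studied cases to unstudied ones, probably overstating their likeness.

- Sequenced species, like DNA, supply the rule.
- Unsequenced species, like the analogue, receive it.
- The genus mean, like the predicted rate, carries the assumption.

Direction has to be learned for each method. Genus means can run about 40% high, sharing relatives' scores runs low, and a hybrid can average about right yet appears to inflate many turtles. Here, expect some imputed species to drop out while tree-derived scores change comparatively little.

The two kinds of score should therefore not be ranked as equivalent. Findings are inconsistent across labs, so test the prediction. Place any still-missing species within their genus or family, sample complete dated trees, and plot old scores against new fair-proportion medians, coloured by method. If tree-derived scores also leave the 1:1 line, examine dating and sampling before choosing the 30 highest medians.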